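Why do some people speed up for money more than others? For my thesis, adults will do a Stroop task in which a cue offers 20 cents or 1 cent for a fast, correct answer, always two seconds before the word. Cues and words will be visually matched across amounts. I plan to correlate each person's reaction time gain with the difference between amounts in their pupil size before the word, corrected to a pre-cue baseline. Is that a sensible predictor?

I would change the pupil score first. In this design, the score you describe shows no average reward effect, even though larger rewards make the pupil dilate faster around the word. A null correlation with it would be poor grounds for saying that anticipation is unrelated to speed.

Build two average traces per person, one for each amount. Regress diameter on time from 700 ms before the word to 300 ms after it, and subtract the 1-cent slope from the 20-cent slope. Rate need not be the special ingredient, since size just after onset also picks up reward when its baseline is the half second before the word.

A clear group effect does not guarantee a good measure of individual differences. Calculate the score separately from odd and even trials to see whether it ranks people consistently. Slope also misses some things that help performance: making pay depend on performance speeds responses overall without detectably steepening dilation overall.

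Use the slope difference as your planned predictor, and report its split-half reliability beside the correlation.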